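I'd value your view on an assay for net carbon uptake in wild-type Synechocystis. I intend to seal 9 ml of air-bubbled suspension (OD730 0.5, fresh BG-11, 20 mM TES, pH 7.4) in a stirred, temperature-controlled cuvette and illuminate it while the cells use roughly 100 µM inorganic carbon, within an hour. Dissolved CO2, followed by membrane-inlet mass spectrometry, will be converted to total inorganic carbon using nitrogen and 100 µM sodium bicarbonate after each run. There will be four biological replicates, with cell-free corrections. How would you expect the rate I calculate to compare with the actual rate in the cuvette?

The spectrometer sees only CO2, roughly 7% of the inorganic carbon at pH 7.4, so the calculation depends on that fraction remaining close to its value during calibration.

Carbon uptake could change the fraction by raising the pH. However, 20 mM TES near its pKa provides about 11 mM of buffering per pH unit. Consuming 100 µM bicarbonate, with some accompanying nitrate assimilation, raises the pH by only about 0.01 and changes the CO2 fraction by 2–3%. A serious error would need a shift nearer 0.1, and calibrating in the same suspension makes the mismatch small anyway.

A second concern is that the cells take up CO2 directly, while its replacement from bicarbonate is uncatalysed and relaxes over roughly 20 seconds. Using 100 µM in 30–60 minutes corresponds to about 0.03–0.06 µM per second. Even if all of that entered as CO2, its concentration would sit only roughly 1 µM below equilibrium, equivalent to 10–20 µM of apparent total carbon, and bicarbonate uptake reduces this deficit. While uptake is steady, the deficit is nearly constant, so it displaces the trace without changing its slope. It matters when it is changing, exaggerating the rate just after illumination and distorting the approach to depletion. Much faster uptake would enlarge those affected portions.

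The calculated rate should therefore be close to the actual net rate over the steady part of the drawdown, roughly within 10%, with the cell-free correction covering membrane consumption and leaks. The slope should be fitted after the first minute or two and before the final tail, and the bicarbonate calibration read in darkness once mixed and equilibrated, so that the cells do not consume the standard. Rates assigned to very low carbon concentrations deserve less confidence, but the main measurement is sound.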